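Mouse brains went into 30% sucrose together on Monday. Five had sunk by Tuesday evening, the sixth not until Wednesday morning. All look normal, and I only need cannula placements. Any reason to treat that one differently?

No, treat it like the others. Mouse brains commonly take one to two days to sink in 30% sucrose, and small differences in size, fixation or trapped air easily account for an extra night. Now that it has sunk, it is ready to freeze and cut with the rest, and the delay won't affect your cannula placements.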